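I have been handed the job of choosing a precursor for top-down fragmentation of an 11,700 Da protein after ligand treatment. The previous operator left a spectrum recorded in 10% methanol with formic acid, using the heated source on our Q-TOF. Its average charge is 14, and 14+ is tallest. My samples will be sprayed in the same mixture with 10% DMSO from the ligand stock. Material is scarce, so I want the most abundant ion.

The spectrum I inherited describes a solvent I will not be spraying. My first instinct is that DMSO will accumulate in the droplets and raise the charge, but at 10% it can do the reverse, even for protein unfolded by acid. Compaction is the proposed explanation, although that is an inference.

For planning, I multiply 14 by 0.85–0.9 and get roughly 12 to 12.6. With m/z = M/z + 1.007, my candidates for unmodified protein are 12+ at 976.0 and 13+ at 901.0. Any covalent adduct adds its mass to M.

Laboratories do not all see this shift, so I will spend a little untreated protein checking it. I will infuse it with exactly 10% DMSO in the sample solvent, at the final source settings, and record the full envelope. I will calculate Σ(zI)/ΣI from the intensity I at each charge z to measure the shift. For isolation I will take the tallest peak, which need not match the mean, after comparing both neighbours. Afterwards I will flush the line and confirm that DMSO-free protein gives its original envelope.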